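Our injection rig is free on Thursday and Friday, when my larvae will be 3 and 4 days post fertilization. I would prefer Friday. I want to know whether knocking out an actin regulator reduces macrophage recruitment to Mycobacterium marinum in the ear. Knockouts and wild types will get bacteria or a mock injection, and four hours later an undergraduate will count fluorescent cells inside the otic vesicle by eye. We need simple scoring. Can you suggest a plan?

Book Thursday. At three days, the vesicle wall is a workable counting boundary. By Friday, macrophages will be less likely to enter and will collect around the ear, so your student could score a responding larva as nearly empty and miss a difference between the lines.

Inject all four groups on Thursday, staggering them so that each is scored at four hours. Conceal the group labels and have the student count inside the wall. Net recruitment for each line is its infected average minus its mock average.

If Friday becomes unavoidable, take images that extend well beyond the ear. You will first need a wild-type pilot at that age to find how far from the wall infected larvae have a higher macrophage density than mocks. Adopt that distance as a fixed margin, count the margin and interior separately, and add them before subtracting the mock average. Watch a few time-lapse recordings to confirm the coverage. Poorer entry has only been described qualitatively, so no correction factor can convert Friday's interior counts into Thursday's.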